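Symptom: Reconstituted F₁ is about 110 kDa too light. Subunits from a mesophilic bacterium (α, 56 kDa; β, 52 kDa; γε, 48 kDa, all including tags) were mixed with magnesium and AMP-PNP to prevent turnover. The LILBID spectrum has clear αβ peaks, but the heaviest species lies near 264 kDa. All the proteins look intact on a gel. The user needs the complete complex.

Suspect the nucleotide first. The mass fits α₂β₂γε, which can be the largest product with AMP-PNP even when ADP and ATPγS give whole rings. Entry of the third αβ pair seems sensitive to disturbances that earlier steps tolerate, so fresh protein may change nothing, and good dimer peaks do not show that the ring can close.

1. Set up five reactions containing ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Mix α, β and γε at 3:3:1 with 2 mM nucleotide and 2 mM MgCl₂, and leave them for one hour at 4 °C. This comparison matters most.

2. Calculate M(n) = 48 + n(56 + 52), giving 156, 264 and 372 kDa for one, two and three pairs. Mark M/z for charges one to five, along with each species minus ε, which detaches readily.

3. Measure with gentle desorption in ammonium acetate containing magnesium and the matching nucleotide. Diluting these additives sharpens peaks but breaks up the complexes.

4. Assign the largest species in each reaction. If ATP fails to give 372 kDa at identical settings, fix the preparation or measurement before interpreting the others.

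5. Look for missing species by size-exclusion chromatography, since weak complexes may survive a column yet vanish from spectra. You can also add δ, which appears to bind only finished rings.

6. If ADP or ATPγS restores the top mass, use it for ATP-free preparations. Compare ATPase activity with cell-assembled F₁, because reconstituted material can be a hundredfold or more slower despite a correct mass. Incomplete assembly makes that comparison approximate.

Evidence for the AMP-PNP effect is narrow and reports from other laboratories are mixed, so let your five reactions confirm the diagnosis. The spectra alone cannot separate a ring that never closes from one that breaks unusually easily.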